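Dear student,

When you lock one part of a model, any mistake in it has to come out through the parts that can move.

Brain imagers meet this when they decompose resting scans into only a few overlapping networks. Connections come out denser and less consistent between people, probably because distinct signals are made to share one time course.

Clinicians meet it when they infer dengue prevalence while assuming that cases and non-cases have the same blood counts as elsewhere. The answer can run high, probably absorbing other differences between sites, and resampling the patients won't reveal that bias.

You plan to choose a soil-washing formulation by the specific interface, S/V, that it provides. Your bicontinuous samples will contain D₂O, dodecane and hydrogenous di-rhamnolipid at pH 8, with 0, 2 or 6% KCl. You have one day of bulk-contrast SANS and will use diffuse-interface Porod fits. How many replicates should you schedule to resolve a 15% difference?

Before counting replicates, notice that every fit will have the same structure locked in, so repetition will reproduce its error. The one-step interface is your too-small set of networks. The headgroups probably add scattering that it cannot describe, and S/V rises as prevalence does, while the roughness t falls. Depending on domain size, the salt-free area could be roughly 50% above the geometric expectation, and the salted ones probably less inflated. You could pick a false winner with excellent precision.

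No number of replicates cures this, since the salt-free sample may lack a Porod region altogether. Schedule one full curve per formulation first, with background measurements. Inspect q⁴exp(q²t²)I for a plateau, and fit the peak for the period d. Calculate (d/2)(S/V)/[φ(1−φ)], with φ the oil fraction, and suspect inflation above 6–7. Mark S/V and t as apparent where a plateau exists, and withhold them where it doesn't. Then spend the remaining time on independent preparations, letting the scatter in d set their number, and rank by the model-dependent estimate 14φ(1−φ)/d.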